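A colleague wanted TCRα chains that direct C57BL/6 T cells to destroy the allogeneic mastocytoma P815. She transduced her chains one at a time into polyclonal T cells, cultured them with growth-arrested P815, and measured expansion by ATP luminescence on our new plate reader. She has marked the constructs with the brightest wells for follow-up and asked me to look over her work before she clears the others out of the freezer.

Rescreen the whole panel against both P815 and DBA/2 splenocytes, which share its MHC haplotype, advance chains that respond to either, and choose among them by killing. Her luminometer reports growth, and a T cell can destroy a target without measurably multiplying. She could be throwing out about half of her killers. Splenocytes may offer better costimulation or more peptides, though neither explanation is proven.

1. Treat DBA/2 and control C57BL/6 splenocytes with 25 µg/mL mitomycin C for 45 minutes at 37°C. Wash three times, then plate 300,000 with 100,000 responders in round-bottom wells.
2. Treat P815 and syngeneic EL4 tumor cells with 50 µg/mL for 60 minutes. Wash, then plate 50,000 with 100,000 responders in flat-bottom wells. Include responders alone.
3. Grow triplicates in 200 µL for 72 hours, read luminescence, and repeat independently.
4. Analyze each assay separately by ANOVA with Tukey's correction. A chain passes when its allogeneic response significantly exceeds its own backgrounds and the allogeneic responses of untransduced and vector-only cells.
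5. Carry forward anything that passes once in the two assays. This matters most, because some killers respond only to splenocytes and others only to tumor.
6. Mix each candidate's T cells with untreated fluorescent tumor cells at 2:1 for 24 hours and stain with propidium iodide. Divide dead fluorescent targets by all fluorescent targets. Retain chains that kill P815 significantly better than control T cells while sparing EL4.

The last step is essential because splenocytes can display antigens absent from P815. Conversely, they cannot reveal reactivity to a tumor-specific antigen unless supplied with it.

The expected loss rests on little evidence and may shrink with a more sensitive readout or a costimulatory tumor. She can check it by tabulating both proliferation results against killing. Before emptying the freezer, she should also test some double negatives for killing, or all if the panel is small.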